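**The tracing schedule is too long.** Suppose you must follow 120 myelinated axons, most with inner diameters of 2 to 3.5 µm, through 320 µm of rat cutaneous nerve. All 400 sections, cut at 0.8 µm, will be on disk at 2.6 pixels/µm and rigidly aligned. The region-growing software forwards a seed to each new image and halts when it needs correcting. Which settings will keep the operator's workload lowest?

The usual shortcut is to skip sections, but with axons this small it creates extra work. Halts become more frequent per image, outweighing the drop in image count. Taking every second section adds about a third to total corrections, and taking every third adds almost half. Greater movement and distortion across the gap presumably make seeds miss the narrow interiors.

At full sampling, allow one halt per axon per twenty images, or about 2,400 here. Leave the spacing at 0.8 µm and schedule the operator for that load.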